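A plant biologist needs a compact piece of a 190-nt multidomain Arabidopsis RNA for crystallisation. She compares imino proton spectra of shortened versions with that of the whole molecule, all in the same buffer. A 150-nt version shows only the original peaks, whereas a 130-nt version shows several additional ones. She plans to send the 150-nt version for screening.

Question 1. Has she reached the minimum length?

Answer. Not necessarily. Severed helices can leave strands that mispair, so deeper cuts may restore native folding.

Question 2. What should she make next?

Answer. She should continue below 130 nt in 10-nt steps, varying the ends independently, and seek spectra retaining every core peak without additions.

Question 3. Can software settle the final ends?

Answer. No, it can overlook a decisive terminal nucleotide. How often this happens is unknown, so she should test every length between neighbours whose spectra differ, holding one end fixed, even when both fail.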